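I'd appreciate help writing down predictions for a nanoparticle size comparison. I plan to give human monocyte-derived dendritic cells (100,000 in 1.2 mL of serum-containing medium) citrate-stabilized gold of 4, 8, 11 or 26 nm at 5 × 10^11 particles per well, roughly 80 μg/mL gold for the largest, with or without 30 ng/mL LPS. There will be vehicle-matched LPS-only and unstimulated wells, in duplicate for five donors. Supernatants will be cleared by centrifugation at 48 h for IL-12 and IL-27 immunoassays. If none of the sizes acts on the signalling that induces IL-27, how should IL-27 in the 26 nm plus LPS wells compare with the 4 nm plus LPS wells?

Your equal particle numbers give very unequal amounts of material. The 26 nm wells get roughly 275 times the gold and 42 times the surface of the 4 nm wells, about 10 cm² against 0.25 cm², so any side effect would fall mainly on them.

The first candidate is damage to the cells. Dendritic cells will take up gold, and the larger particles settle somewhat over 48 hours. To halve IL-27, though, you would need to disable roughly half the cells during the first day, when much of it is made. Serum-coated gold of this size is generally well tolerated at tens of micrograms per millilitre, so that is unlikely. A viability stain on the remaining cells would confirm it.

The second is that gold could bind LPS, or bind IL-27 and carry it into the pellet when you clear the supernatant. However, assuming about 10% serum, you have milligrams of protein competing for a surface that holds a few micrograms. IL-27 arrives hours after that coat forms, and would need roughly thousandfold enrichment over serum proteins to lose half its signal. LPS meets the same coated surface and has soluble serum carriers, provided you don't premix it with bare particles. Large losses are unlikely, and an IL-27 spike carried through a cell-free incubation and spin would check recovery. Any gold left after spinning should be removed by the immunoassay washes.

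Finally, the citrate vehicle dilutes the medium and chelates some calcium and magnesium. With its volume matched across sizes, that affects both conditions alike.

I would write down that IL-27 will be about the same with 26 nm plus LPS as with 4 nm plus LPS, with both close to LPS alone and above unstimulated wells. A substantial drop with 26 nm, with viability and recovery intact, would argue against your no-effect assumption, although it would not separate diameter from gold dose.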